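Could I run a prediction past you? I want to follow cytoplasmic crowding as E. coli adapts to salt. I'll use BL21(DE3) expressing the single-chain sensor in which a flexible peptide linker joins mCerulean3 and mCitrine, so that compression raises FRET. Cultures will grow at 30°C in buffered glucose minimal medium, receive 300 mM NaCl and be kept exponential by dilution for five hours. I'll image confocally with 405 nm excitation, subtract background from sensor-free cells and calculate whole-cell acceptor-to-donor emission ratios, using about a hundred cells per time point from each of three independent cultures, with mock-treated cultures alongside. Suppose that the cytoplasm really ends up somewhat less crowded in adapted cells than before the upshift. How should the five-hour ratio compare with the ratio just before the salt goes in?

I start from what this kind of sensor is calibrated on: intact, fully matured protein in buffered solutions of crowding agents. There, less crowding lets the linker expand and FRET falls. To carry that into growing bacteria, I need the sensor to stay intact and its fluorophores to behave similarly before and after adaptation.

Cleavage is my first concern, because a freed donor would lower the ratio just as expansion does. A constant background of fragments would only shrink the response, though. To imitate a modest crowding change, salt would have to break an additional several percent or more of the molecules, as a rough estimate, and maintain that excess while new sensor is made. BL21(DE3) is deficient in Lon and OmpT, and these cells are growing exponentially under a moderate stress. I see no particular reason for such an increase, although an in-gel fluorescence check would reveal it.

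I also wonder about maturation, since growing cells always contain some unfinished fluorophores, and salt slows their dilution. More mature acceptor would raise the ratio, while more mature donor would slightly reduce the contribution of directly excited acceptor. Excitation at 405 nm keeps that direct contribution small. For a moderate slowing of growth, I would roughly expect mature fractions to move by a few percentage points, with a smaller net effect on the ratio. That could blur a very slight change, so I would be cautious about converting the ratio into an exact volume fraction, but I would not expect it to reverse a clear decrease.

I therefore expect the five-hour ratio to be modestly lower than the ratio just before salt addition, and lower than in the mock-treated cultures. It should first rise as the cells lose water, then decline through its starting value as they adapt.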